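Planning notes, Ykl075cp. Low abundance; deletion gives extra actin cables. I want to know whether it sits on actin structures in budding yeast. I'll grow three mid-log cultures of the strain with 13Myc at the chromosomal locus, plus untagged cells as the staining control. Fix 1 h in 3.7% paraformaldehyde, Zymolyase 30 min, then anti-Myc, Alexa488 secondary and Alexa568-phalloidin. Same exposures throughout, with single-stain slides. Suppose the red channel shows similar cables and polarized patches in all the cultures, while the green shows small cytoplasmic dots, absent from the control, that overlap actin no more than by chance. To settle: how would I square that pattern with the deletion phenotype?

Dots missing from the untagged control would be Myc-dependent signal, and the single-stain slides cover bleed-through. Since cables and polarized patches survive the fixation, there would be well-preserved actin for the protein to overlap with if it were concentrated there.

Could 13Myc have inactivated the protein, leaving me with the location of a dead fusion? The tagged allele is the only copy, so an inactive fusion should behave like the deletion and give extra cables. The red channel already tests this: all three tagged cultures would have cables like the untagged cells. The fusion therefore does the job I care about, and I can take its location at face value.

Nothing about the phenotype requires the protein to sit on actin. Cable number reflects formin-driven assembly, stabilization by tropomyosin and turnover by cofilin, all of which can be influenced from elsewhere in the cell through signalling, metabolism or the abundance of a regulator. Losing an upstream restraint would give extra cables just as losing a cable-bound one would. Fixed images would miss fleeting contacts, and they won't identify the dots or the pathway, but chance-level overlap argues against a resident cable or patch component.

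The two observations fit together. Ykl075cp is in cytoplasmic puncta, is not detectably enriched on actin structures in mid-log cells, and most likely limits cable abundance indirectly.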